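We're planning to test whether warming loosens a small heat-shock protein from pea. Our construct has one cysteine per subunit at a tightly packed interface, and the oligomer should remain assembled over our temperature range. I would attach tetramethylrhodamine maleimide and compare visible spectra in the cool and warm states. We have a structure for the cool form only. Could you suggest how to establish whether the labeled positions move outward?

Build the conclusion on fluorescence anisotropy, with absorbance as a marker of the transition. Your dyes could touch at both temperatures, and their stacking requires face-to-face alignment as well as proximity. In a detergent-solubilized KcsA variant heavily labeled with this dye at its inner gate, the stacked-dimer band strengthens when acid moves the sites outward. Judged by that band, the opening channel seems to shut.

1. Label one portion at 0.4–0.6 dyes per subunit. Make a sparse portion too, starting near 0.05, and make sure its labeled oligomers mostly carry one dye.
2. Record blank-corrected A520/A554 for the same heavy batch at both temperatures.
3. Measure both portions' anisotropy at each temperature. Always compare them at matching temperatures, since warming also speeds tumbling.
4. Subtract heavy from sparse. The extra depolarization reflects homo-FRET, the passing of excitation between identical dyes, and it diminishes as they move apart.
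5. Measure lifetimes in both states. A shorter lifetime raises anisotropy by itself, so if they differ, rely on independent structural evidence for direction.
6. Leave distances out unless you model both the dimers and the mixture of labeling numbers.

Is this certain to succeed? You can rely on the physics: homo-FRET lowers anisotropy as dyes approach, and a dimer band alone cannot give direction while they remain in reach. The anisotropy comparison also works in that KcsA variant. However, the reversed absorbance response isn't established for other proteins or for heating, so your ratio might rise or fall as the interface loosens. If you later obtain independent evidence of the warm form's spacing, check the ratio against it. A higher value in the wider state would rule out reading more dimer as closer sites.

Start by making both labeled portions, and report outward movement if their anisotropies converge on warming with lifetimes unchanged.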